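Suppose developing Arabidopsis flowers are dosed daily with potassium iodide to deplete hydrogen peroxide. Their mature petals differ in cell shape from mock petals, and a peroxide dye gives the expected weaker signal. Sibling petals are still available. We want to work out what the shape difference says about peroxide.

Let shape depend on peroxide, H, and superoxide, S. For small changes, Δshape ≈ aΔH + bΔS. Crediting peroxide alone requires the second term to vanish. However, peroxide appears to restrain superoxide, and repeated iodide raises the superoxide signal in mature petals, so that term cannot simply be dropped.

Hence, stain siblings separately with CM-H2DCFDA for H and dihydroethidium for S. Compute background-subtracted treated/mock ratios, expecting below one and above one, respectively. Evidence across labs is mixed, so confirm both directions. If both move, either could explain the shape.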